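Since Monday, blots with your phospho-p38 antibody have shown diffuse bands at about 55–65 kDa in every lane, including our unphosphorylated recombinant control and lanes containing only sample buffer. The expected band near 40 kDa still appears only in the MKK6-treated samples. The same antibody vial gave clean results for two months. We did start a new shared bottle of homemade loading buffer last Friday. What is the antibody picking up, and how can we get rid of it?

The bands are most likely keratin from skin or dust in the new loading buffer. Keratins run at about 55 to 65 kDa, and some antibody preparations, particularly rabbit polyclonals, recognise them. The buffer-only lanes and the timing both point to that bottle, while the MKK6-dependent band shows that the antibody is still detecting phospho-p38 properly.

1. Run the suspect buffer beside fresh or commercial buffer, each alone and with an MKK6-treated sample that hasn't yet been mixed with buffer. Bands only with the suspect buffer confirm the source.
2. Discard that bottle and remake it with fresh ingredients, including the reducing agent. Wear gloves and freeze small aliquots so that nobody dips into a shared stock.
3. If both buffers give bands, replace the running buffer and gel solutions, and wash the plates and tank. Contamination there often gives a continuous stripe, even between lanes.
4. If the bands persist, probe a strip with secondary alone, and change the secondary if they appear.

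Samples already in the suspect buffer will keep the contaminant, but should still be usable if the p38 band is well separated and its local background is clean. For those, you can cut the membrane just below 50 kDa before probing.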